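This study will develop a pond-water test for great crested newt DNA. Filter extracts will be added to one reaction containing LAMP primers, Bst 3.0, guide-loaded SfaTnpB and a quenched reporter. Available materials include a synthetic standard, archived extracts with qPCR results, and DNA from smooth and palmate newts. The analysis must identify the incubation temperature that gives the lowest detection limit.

Screening will run downward from the nuclease's stand-alone tolerance of about 55 °C, covering 54 to 42 °C in 2 °C decrements. A conventional 50–65 °C screen could miss the optimum, because repeated reporter cleavage makes nuclease activity more valuable than amplicon yield.

The screening outcome will be fluorescence from about 1,000 copies minus the matched no-template value. Absence of a gel ladder will not exclude any condition.

Interference will be assessed on a constant quantity of heat-inactivated amplicon, with primers and polymerase omitted, added singly and added together. Inhibitory components will be titrated down before the cooler temperatures are retested on standards reaching a few copies per microlitre.

We will select the temperature that consistently detects the lowest input by 40 minutes with negative controls. Signal strength will resolve ties, and a boundary winner will prompt a wider scan.

We anticipate 46–48 °C, but supporting evidence is sparse and does not cover lower settings. Archived extracts and both non-target newts will therefore be used to verify agreement with qPCR and check for mispriming.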